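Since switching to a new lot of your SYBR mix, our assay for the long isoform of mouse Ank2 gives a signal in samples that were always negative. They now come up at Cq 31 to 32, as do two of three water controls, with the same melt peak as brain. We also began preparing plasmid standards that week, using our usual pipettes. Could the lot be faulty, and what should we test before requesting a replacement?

The lot could be faulty, but plasmid carryover is much more likely. A nanogram of plasmid contains around a hundred million copies, while Cq 31 to 32 typically represents tens of copies. The matching melt peak suggests real target, and the positive waters point to contamination during setup or in a shared reagent. Old PCR product is the next suspect, especially if anyone opens plates nearby. Mouse Ank2 is an unlikely manufacturing contaminant.

I would run one plate, set up in a plasmid-free area with borrowed clean pipettes, filter tips and fresh plastics. Use six to eight water controls per condition, since the signal is sporadic, and add a brain positive control last.

- Compare unopened tubes of the new lot and the old (or another) lot, using fresh water and primers. If only the new lot is positive, send us the lot number, run file and melt curves with your replacement request.
- Substitute your opened mix, working primers and usual water into the clean setup, one at a time. Discard any that bring the signal back.
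- Set up clean reagents with your usual pipettes, away from the clean area. Signal here alone implicates the pipettes.

If everything is positive, reorder the primers and repeat in another room. To distinguish plasmid from old amplicon, pair a vector primer with an insert primer. Avoid ampicillin resistance or origin primers, because polymerase preparations can contain traces of those sequences.

To clean up, treat surfaces with fresh 10% bleach for 10 to 15 minutes and rinse, as ethanol does not destroy DNA. Decontaminate the pipette barrels according to the manufacturer's instructions. From then on, give standards their own bench and pipettes, and load them after capping the other wells.

Finally, rerun the affected samples once the waters are blank. If they remain positive, remake the cDNA from untouched RNA with no-RT controls, since tubes opened that week may also be contaminated.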